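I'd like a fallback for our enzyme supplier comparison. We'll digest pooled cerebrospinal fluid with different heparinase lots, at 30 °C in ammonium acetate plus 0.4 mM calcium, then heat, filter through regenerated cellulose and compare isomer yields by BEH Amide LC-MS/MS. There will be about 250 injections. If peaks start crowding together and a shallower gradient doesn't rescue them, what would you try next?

I'd look at what your incubation sends into the instrument. When a residue common to all samples is steadily changing the column, adjusting the elution leaves the source untouched.

You supply calcium for the enzymes, and it goes straight through that filter. It's the probable cause of the early resolution loss described for BEH Amide, though the evidence is anecdotal. Blended peaks could inflate an isomer's yield and flatter whichever lots you run last.

Try EDTA at 2.5 mM final, preferably from the outset. It looks redundant beside a heat stop, but you're adding it for the column's benefit. Put it in when incubation ends, so it can't affect your enzyme comparison, then heat and filter. Use a fresh, conditioned column, and reinject one control regularly to see whether the peaks stay apart.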